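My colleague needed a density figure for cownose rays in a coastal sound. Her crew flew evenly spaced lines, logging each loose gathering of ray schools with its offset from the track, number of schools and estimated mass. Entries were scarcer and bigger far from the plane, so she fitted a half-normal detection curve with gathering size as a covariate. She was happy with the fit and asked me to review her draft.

However a crew bundles schools into entries, the number of schools and their combined mass stay the same. Those totals can therefore settle something that the draft's good fit cannot. A gathering under the plane may be entered twice, one part from each window, while a similar one farther out is entered whole. That alone makes distant entries scarcer and bigger, and a size covariate reads it as small gatherings being overlooked. A spurious detection probability of 0.8 would add 25% to the estimate.

I recommend that she add up schools and mass in equally wide distance bands and plot both, resampling whole lines to see whether a few huge gatherings could conceal a decline. If the totals hold steady out to w, she should replace the curve with a strip estimate, dividing the mass inside w by 2w times the length flown. If they fall too, she needs a narrower strip or a curve fitted to individual schools. Either result is a relative index, since deep-swimming rays can be missed at every distance.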